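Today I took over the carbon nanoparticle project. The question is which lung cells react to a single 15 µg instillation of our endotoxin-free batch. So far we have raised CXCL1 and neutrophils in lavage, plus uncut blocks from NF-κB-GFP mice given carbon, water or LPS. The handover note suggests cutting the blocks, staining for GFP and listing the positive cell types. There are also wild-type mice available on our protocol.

That list could easily come back empty. A stimulus this gentle can bring in neutrophils while the sections look just like the water controls. Strong LPS staining would not reassure me, because it tests only strong activation. Poor sensitivity is the likely reason, though the evidence is narrow and our line might do better. I can stain a few sections to see, but I will exclude no cell type that way. My answer has to come from qPCR on isolated populations, so the wild-type mice will serve.

First I need the timing. I'll follow whole-lung transcripts, lavage chemokines and neutrophils around 12 hours, since much of the transcriptional signal may be gone by the next day. Macrophages also get 3- and 6-hour collections.

Each time needs carbon, water and LPS groups with four or more independent preparations. If I pool lungs, the pool is one replicate.

I'll lavage, perfuse, digest with dispase, separate on CD45 and remove fibroblasts from the negative fraction. Pro-surfactant protein C staining will tell me whether I am near 95% type II cells. I'll sort the lavage macrophages so that neutrophil Tnf and Il1b don't fool me.

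My panel is Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. Taking the mean Ct of Actb and Hprt from each target gives ΔCt, and taking away the matching water ΔCt gives ΔΔCt. I'll tabulate abundance as 2^(−ΔCt) and induction as 2^(−ΔΔCt).

Several genes rising across preparations will count as a response even if GFP is absent. High resting expression and ingested particles won't count. A population that moves only with LPS gets recorded as having no detectable response.

Last, I'll compare the fractions with lavage chemokines and whole-lung RNA, since unexplained signal could mean I lost the source. Type I cells will remain untested. Claiming NF-κB activity would take something like DNA binding, and naming the initiating cells would take depletion or a knockout.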